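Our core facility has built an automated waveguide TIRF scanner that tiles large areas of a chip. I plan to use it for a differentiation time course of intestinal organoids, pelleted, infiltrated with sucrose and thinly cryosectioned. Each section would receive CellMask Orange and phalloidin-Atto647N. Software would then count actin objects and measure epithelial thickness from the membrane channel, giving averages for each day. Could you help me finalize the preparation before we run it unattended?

Every tile is excited by an evanescent field reaching roughly 150 nm above the chip, so anything on the surface shines strongly. Combining CellMask with phalloidin leaves dense spots of actin label there, with Atto565 as well as Atto647N, and your software could count them. Daily averages do not require both signals from one section.

1. Collect serial sections on two chips per sample, and keep their liquids apart.
2. Clear the sucrose-methylcellulose with three 10-minute PBS washes at 37 °C.
3. Incubate one chip in roughly 1:100 phalloidin and its partner in 1:2,000 CellMask, both in PBS, for 15 minutes at room temperature. Give each two 5-minute washes.
4. Program the scanner to illuminate each membrane region through the waveguide until off-tissue fluorescence stops falling, and only then acquire. This bleaches CellMask bound to the chip.
5. Count actin objects only on the phalloidin chips.

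Nobody has established how large the counting bias is. Before automating, scan an extra doubly stained chip with the same settings, and verify that leaving out CellMask gives spot-free waveguide beside the organoids.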